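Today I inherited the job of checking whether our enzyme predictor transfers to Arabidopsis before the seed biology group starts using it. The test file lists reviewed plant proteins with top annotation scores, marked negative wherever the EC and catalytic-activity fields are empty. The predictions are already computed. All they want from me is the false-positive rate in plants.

Sorting all the negatives by their other annotations comes first, before I see any scores. Two empty fields don't establish that a plant protein is noncatalytic, and correctly flagged enzymes would inflate my rate. Explicit catalytic terms will mean enzyme, suggestive names or families likely enzyme, and a known noncatalytic role without catalytic evidence nonenzyme. The rest stay uncertain. Next I'll compare how often each grade gets flagged. Enrichment in the first two points toward mislabeling, while flagged nonenzymes probably reflect real mistakes. I'll send the raw rate alongside nonenzyme rates including and excluding uncertain entries.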